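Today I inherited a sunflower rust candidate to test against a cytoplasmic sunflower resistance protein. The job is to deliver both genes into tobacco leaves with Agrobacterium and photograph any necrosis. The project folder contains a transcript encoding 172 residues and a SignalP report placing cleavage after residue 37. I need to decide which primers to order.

A cut after 37 is suspiciously far in. Overshooting by a few residues could erase recognition, yet relying on the intact protein is also risky, because some effectors only work without their signal peptide. I'll amplify the whole spliced coding sequence first. Then I'll compare it with versions lacking 20, 26, 32 and 37 residues, each given a start codon. All will go into one vector, tested with and without the resistance gene. If any version repeatedly causes necrosis only with that gene, I'll count it as recognised, even if the shortest does nothing.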